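Less light, fewer particles: that hasty reading fails for fluorescein-labelled porous silica. Coat the particles with the polymer PEG-PEI and the same amount becomes far dimmer, possibly because the coating traps acid around the dye.

Yeast can fool you in the other direction. Mating pheromone brightens a reporter, so you assume its promoter has switched on. But pheromone raises reporter protein even from unregulated promoters, and nobody knows how. In both cases the treatment has its own route to the signal.

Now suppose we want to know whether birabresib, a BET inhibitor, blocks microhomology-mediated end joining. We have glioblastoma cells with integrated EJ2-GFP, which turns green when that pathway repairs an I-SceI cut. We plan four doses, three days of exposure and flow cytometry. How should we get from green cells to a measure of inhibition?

Our treatment also reaches the reporter, so green may change independently of repair. The drug corresponds to the coating or pheromone. Neither predicts the direction, but this particular drug is known to produce GFP in these cells without nuclease, by an unsettled mechanism. Imagine repair falling from 1% to 0.4% while background gains 0.6 points. You would call the pathway untouched.

For every drug and reporter, therefore, run drug and vehicle with and without I-SceI, matching dose and duration. If background climbs, subtraction is only rough. Pretreat for two hours, transfect pre-cut, non-replicating reporter plasmids, and read at 24 hours against identically treated intact plasmids.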